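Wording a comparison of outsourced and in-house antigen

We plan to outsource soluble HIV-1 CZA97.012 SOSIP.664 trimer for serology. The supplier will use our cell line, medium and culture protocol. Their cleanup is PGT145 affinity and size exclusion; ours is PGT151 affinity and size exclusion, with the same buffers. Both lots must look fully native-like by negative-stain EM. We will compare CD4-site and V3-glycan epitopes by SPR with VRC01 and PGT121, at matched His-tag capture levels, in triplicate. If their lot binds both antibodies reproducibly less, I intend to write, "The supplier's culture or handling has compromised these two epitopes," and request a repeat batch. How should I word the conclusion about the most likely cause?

The first comparison is between the sizes of the possible effects. Matched His-tag capture should equalise trimer mass to within several percent, and triplicates constrain random error. Size exclusion removes most aggregates and dissociated protomers, while fully native-like EM images leave little room for a large misfolded pool. None of these readily explains a substantial, reproducible loss of binding.

A much larger pool of variation is invisible to those checks. Each trimer carries roughly eighty glycan sites, with variable occupancy and processing, and also samples subtly different conformations. Negative-stain EM, at about 2 nm resolution, can score all these forms as native-like. The same culture can therefore contain antigenically distinct populations of well-formed trimers.

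Affinity purification selects among those populations. PGT145 recognises the apex and depends on the N160 glycan, whereas PGT151 recognises the gp120–gp41 interface and depends on complex gp41 glycans. If both columns recovered nearly every trimer, their preferences would hardly matter, but no such recovery is established. Identical buffers remove a difference in elution chemistry without removing this selection.

VRC01 and PGT121 bind away from both selecting epitopes, which might seem to protect the comparison. However, both are sensitive to surrounding glycans and conformation, and these properties can covary across a trimer. Both signals could thus fall without any damage. Culture or handling differences remain possible, but cell line, medium and protocol are matched, while the column differs by design. A repeat batch would reproduce any column effect.

Write, "The supplier's lot binds VRC01 and PGT121 less well despite native-like morphology. The most likely cause is selection of different trimer populations by PGT145 versus PGT151 purification; a culture or handling fault has not been shown." Confidence in this attribution is moderate. Replace the repeat-batch request with a request for PGT151 purification of the supplier's harvest.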